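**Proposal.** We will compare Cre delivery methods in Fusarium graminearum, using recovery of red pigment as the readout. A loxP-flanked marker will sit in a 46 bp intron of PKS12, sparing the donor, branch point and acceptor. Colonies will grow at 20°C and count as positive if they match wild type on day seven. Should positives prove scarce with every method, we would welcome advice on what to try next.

**Review.** The readout assumes that undoing an insertion returns the gene to its original state, although some sequence stays behind. In a compact element that the cell must process accurately, even a small remnant may interfere while every known signal remains intact.

Here the remnant is at least 34 bp of loxP, which nearly doubles the intron. Its inverted repeats might fold and hinder splicing, though that explanation is untested. Correct excisants can colour late and stay pale, so you would count successes as failures and perhaps abandon a good delivery method.

Before raising the Cre dose, genotype the pale colonies with two flanking primers and one inside the cassette. A lone product of wild-type length plus the scar means that delivery worked.

If that is what you find, move the cassette to about 7 bp upstream of the start codon, deleting nothing and adding no start codon in the scar. It abolishes colour there too, but the scar can be nearly harmless. Results differ among laboratories, so grow several confirmed excisants beside wild type and the disrupted parent from equal inocula, and set your scoring day and threshold from them.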